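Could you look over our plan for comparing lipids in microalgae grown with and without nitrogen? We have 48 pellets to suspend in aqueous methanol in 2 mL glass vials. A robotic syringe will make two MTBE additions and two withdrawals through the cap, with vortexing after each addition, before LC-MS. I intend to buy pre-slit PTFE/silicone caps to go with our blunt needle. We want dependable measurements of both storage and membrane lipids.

An extract made this way contains whatever MTBE dissolves from the algae and from every surface it splashes. After several punctures, that includes the silicone behind the septum's fractured PTFE. The resulting polysiloxanes can suppress lipid signals and take up MS/MS time. Pre-slit caps probably fare no better, because the slit already exposes silicone.

1. Change your order to plain PTFE discs without elastomer. This is the decisive step, and it should lower polysiloxane peaks by about two orders of magnitude.

2. Replace the blunt needle with a conical, side-port one (point style 5), so that plugs of PTFE do not end up in the syringe or samples.

3. Add labeled internal standards first, hold waiting vials at about 4°C, and extract promptly, as the holes stay open.

4. Put solvent blanks through every puncture and vortex with both closures, and compare the ion series spaced 74.019 Da apart. The evidence comes from a single platform, so your improvement may differ.

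5. Check recovery in algal material before committing the pellets, especially for triglycerides, which may extract less completely.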